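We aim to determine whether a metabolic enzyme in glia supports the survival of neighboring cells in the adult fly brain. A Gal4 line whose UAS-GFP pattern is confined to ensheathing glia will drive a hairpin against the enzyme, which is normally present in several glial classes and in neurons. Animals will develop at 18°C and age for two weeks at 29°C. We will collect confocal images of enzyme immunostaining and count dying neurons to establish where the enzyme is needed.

The knockdown territory will be defined by enzyme staining in every neighboring cell class, including those without GFP. Reporter images can understate that territory because faint or earlier Gal4 activity may be sufficient for RNAi. In the ovary, for example, c587 can deplete GFP-negative cap cells along with escort and early follicle cells, even after development at 18°C. That precedent is narrow and qualitative, so our driver needs its own map.

Brains will follow the same schedule as those used for death counts. Repo, Elav and anatomical position will identify cells independently of Gal4. For each class, we will calculate the fraction remaining as (knockdown signal − background) / (control signal − background). No class will serve as a staining reference until shown to be spared.

An independent hairpin will check the map, and brains taken before warming will reveal early depletion. Gal80ts could limit that depletion but would allow weak adult activity.

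Neuronal death will be attributed to all depleted classes together. Naming one will require another driver or class-specific rescue, verified by staining.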